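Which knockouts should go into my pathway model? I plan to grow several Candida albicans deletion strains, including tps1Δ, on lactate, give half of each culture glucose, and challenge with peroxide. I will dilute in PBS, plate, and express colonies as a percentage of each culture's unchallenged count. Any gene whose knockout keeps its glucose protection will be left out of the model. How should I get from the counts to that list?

Best answer: A colony comes from a cell that survived both the peroxide and the trip to the plate. Lactate-grown tps1Δ cells lose viability in PBS, so your counts will include handling deaths. If d is the fraction surviving dilution, measured survival equals true survival × d(stressed)/d(unstressed). Those fractions are not known to match, and a mismatch that shifts with glucose could put a gene on the wrong list.

Before pruning the model, hold each mutant and the wild type for 20 minutes in PBS and in fresh medium, then plate. Cover every combination of glucose and peroxide. Cells can divide in medium, so judge each mutant's shortfall against the wild type's. Include your other knockouts, since the loss is known only for tps1Δ.

Keep PBS if its counts stay close to medium and no mutant fares worse than wild type in any treatment. Otherwise, try 1 M sorbitol and test it likewise. For tps1Δ, combine sorbitol with matched prototrophic strains and lower peroxide doses. Remove a gene only on counts from a diluent that passes.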